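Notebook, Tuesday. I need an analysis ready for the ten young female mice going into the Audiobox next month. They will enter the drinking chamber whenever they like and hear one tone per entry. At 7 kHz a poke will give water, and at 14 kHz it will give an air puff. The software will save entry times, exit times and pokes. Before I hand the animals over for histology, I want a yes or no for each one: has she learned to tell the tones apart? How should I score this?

My first thought is whether I need to deal with very brief visits. In this apparatus, mice often come and go without poking, even before any punishment. Scoring those visits as withholding gives more false alarms and a lower d′ than excluding them, and it raises the estimated frequency threshold. If I were bringing the tones closer together to find that threshold, I would look for a brief peak in the durations and, if there was one, report the results with and without it.

But 14 kHz is twice 7 kHz. That is a full octave, an easy discrimination, and all I am asking is whether it has been learned. Counting every visit is enough for that. Whether a quick exit is idle wandering or real avoidance, a mouse that has learned will withhold much more often to the punished tone.

So the ordinary analysis will do:

1. I will fix the block of conditioning days to assess before I see the results.
2. For each mouse, I will divide pokeless 14 kHz visits by all 14 kHz visits to get the hit rate, H.
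3. I will divide pokeless 7 kHz visits by all 7 kHz visits to get the false-alarm rate, F.
4. I will calculate d′ = z(H) − z(F), where z is the inverse of the standard normal cumulative distribution. To keep it finite, I will add 0.5 to each pokeless count and 1 to each total.
5. I will plot both rates by day and compare d′ with a criterion chosen in advance, say above 1 on three consecutive days.

I won't require F to approach zero, since roughly a third of safe visits can be pokeless before conditioning even starts. The gap between the two rates answers my question.

Every visit stays in, and each mouse that meets the criterion goes to histology marked as a learner.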